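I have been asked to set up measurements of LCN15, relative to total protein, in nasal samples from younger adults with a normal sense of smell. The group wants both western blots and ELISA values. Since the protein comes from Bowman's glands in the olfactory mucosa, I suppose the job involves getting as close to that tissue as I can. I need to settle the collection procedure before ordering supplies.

My instinct is a sponge in the olfactory cleft, since I could see where it sits and would get protein-rich fluid. But neither advantage tells me what fraction of that protein is olfactory. I need LCN15 per unit protein, and in these volunteers a small head-down lavage delivers about tenfold more. Saline might reach deeper mucosa, though that is conjecture and my choice does not depend on it.

So I need volunteers kneeling, foreheads on the floor, with 1 mL of 37 °C saline in one nostril for 1 minute. I will catch the fluid when they get up, freeze it in liquid nitrogen and move it to −80 °C. Blots get 1.82 µg per lane, a loading at which sponge samples usually look blank. ELISA samples get diluted to 2.5 µg/mL total protein.

What do I give up? I will not know the concentration in undiluted mucus, but nobody has asked for it. I should also expect a wide spread without blaming every low value on technique. I am ordering saline and collection tubes.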